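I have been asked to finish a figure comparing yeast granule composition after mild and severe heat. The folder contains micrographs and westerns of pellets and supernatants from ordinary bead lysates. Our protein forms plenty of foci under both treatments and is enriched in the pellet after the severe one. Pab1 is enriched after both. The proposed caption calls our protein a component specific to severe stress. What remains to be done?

The mild-heat foci have no matching pellet signal. Something assembled in those cells, and it may have dissolved when they were broken. If severe heat simply makes the association tougher, I would get exactly this blot. Pab1 cannot settle the matter, since it may hold on while our protein lets go.

I need to secure the association before lysis. I'll halve each culture when stress ends, unstressed cells included, and harvest one half directly. The other gets 1% formaldehyde for an hour in ice water, followed by 0.1 M glycine and a wash. After cold lysis, I'll clear at 2,000 × g and pellet at 10,000 × g, for 10 minutes each. Fractions get 20 minutes at 95°C in sample buffer before blotting.

I'll believe recovery only if the pellet-to-supernatant ratio exceeds the fixed unstressed value while Pyk1 stays soluble. That would suggest a labile association without proving it. These conditions are thinly tested, so I'll count foci alongside, and check colocalization before naming the granule. The caption must wait.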